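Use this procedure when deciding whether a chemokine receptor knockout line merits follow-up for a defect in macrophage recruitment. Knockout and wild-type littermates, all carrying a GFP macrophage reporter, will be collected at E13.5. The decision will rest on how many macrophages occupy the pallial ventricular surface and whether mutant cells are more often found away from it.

1. Do not phenotype from cryosections on slides. Even in normal pallium, they lower surface counts and leave cells in the lumen or on the glass, resembling the defects being sought.
2. Immerse whole embryos in 4% paraformaldehyde overnight at 4°C, then cut 500 µm vibratome slices from hemispheres in 1% agarose. Combined with the next step, this largely preserves living numbers and locations.
3. Rest each slice, with its surrounding agarose, on a coverslip with 1 mm corner pillars. Gently top up with 1% agarose and cover. Remove the coverslips after setting, so that antibodies can enter.
4. Count native GFP cells in a few slices per genotype, since mutant cells might be retained differently.
5. Immunostain in the gel, because unprotected floating tissue comes out patchy. Recount the same fields by confocal microscopy to reveal staining losses.
6. Troubleshoot dissection, fixation, cutting and embedding if initial coverage is uneven or cells disappear, since either could fake a phenotype.
7. Advance the line if slices that pass these checks show a consistent difference between littermates.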